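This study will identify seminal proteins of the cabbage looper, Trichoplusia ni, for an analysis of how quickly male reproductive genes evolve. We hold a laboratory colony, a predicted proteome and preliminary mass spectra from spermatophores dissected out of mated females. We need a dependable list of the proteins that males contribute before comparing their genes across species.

Our preliminary list may include female secretions, while removing everything found in virgin females would sacrifice shared proteins. We will therefore seek spermatophores formed with little female contact. In Spodoptera exigua, a male deprived of his mate five minutes into copulation still completes one outside her.

1. We will first establish whether loopers do likewise, as this cannot be assumed. A few virgin pairs will be separated carefully at five minutes, and the males watched until production ends.
2. We will accept specimens only if their bulb, neck and filling resemble natural ones. If males do not finish, we will dissect immediately after normal mating and label protein origins provisional.
3. Accepted specimens will be snap-frozen on a uniform, short schedule and extracted with protease inhibitors. Searches will allow semi-tryptic peptides, because cleavage occurs even in external S. exigua spermatophores, apparently by male enzymes.
4. Identifications will be compared with natural spermatophores and virgin male and female tracts, since purity and proteome-wide equivalence are untested. Proteins present in both sexes will be flagged and retained.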